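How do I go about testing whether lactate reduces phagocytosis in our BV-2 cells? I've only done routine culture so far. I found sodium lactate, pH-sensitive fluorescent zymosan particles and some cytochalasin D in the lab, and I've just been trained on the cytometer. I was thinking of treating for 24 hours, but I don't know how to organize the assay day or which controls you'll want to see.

Your 24-hour treatment is a good start. I'd follow it with a one-hour zymosan feed, first piloting 30, 60 and 120 minutes on untreated cells to find a time before uptake plateaus.

1. Seed about 50,000 cells per well in 24-well plates and let them attach overnight, aiming for under 80% confluence on assay day.
2. Treat triplicate wells with 0, 5, 10 and 20 mM sodium L-lactate. Include 20 mM extra NaCl to control for sodium and osmolarity, and check that the media match in pH.
3. On assay day, give separate untreated and lactate wells 10 µM cytochalasin D for 30 minutes, and keep it present during feeding to define background without engulfment. Match DMSO elsewhere.
4. Vortex or sonicate the particles well and add about five to ten per cell at 37°C, maintaining the treatments. Leave some wells particle-free for autofluorescence and a viability-only control.
5. Stop on ice, wash twice with cold PBS and detach by gentle pipetting in PBS with 2 mM EDTA and 2% serum. Save the medium and washes if many cells float.
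6. Add a viability dye in a separate channel and run promptly, unfixed, because the signal depends on acidic phagosomes. Collect 10,000 live single cells, gating out free particles by scatter.

Set the positive gate using the cytochalasin samples, then report both the percentage positive and the median fluorescence of positive cells. Repeat on three separate days, counting each day as one replicate. Record cell counts too, since slower growth changes the number of particles per cell.

The main catch is that weaker phagosome acidification also looks like reduced uptake with these particles. If the signal falls, confirm it with pH-insensitive zymosan, quenching external green fluorescence with trypan blue, or count internalized particles by microscopy. If nothing changes, measure lactate in the control medium, as dense BV-2 cultures make enough to blur the comparison.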